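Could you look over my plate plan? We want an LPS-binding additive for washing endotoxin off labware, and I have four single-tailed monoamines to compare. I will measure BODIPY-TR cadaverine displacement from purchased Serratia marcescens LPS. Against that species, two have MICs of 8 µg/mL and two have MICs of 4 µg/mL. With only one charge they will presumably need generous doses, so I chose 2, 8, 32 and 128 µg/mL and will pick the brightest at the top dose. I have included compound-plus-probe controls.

Lower the doses before you run this. Use 1, 2, 4 and 8 µg/mL for the first pair and 0.5, 1, 2 and 4 µg/mL for the second.

Despite their single charge, these molecules can free a good share of the probe at a quarter of the MIC. From about twice the MIC the signal can sink again, so 32 and 128 µg/mL could make your best candidate look poor. Released probe probably gathers in mixed amine–LPS micelles and quenches itself. The decline can occur in clear wells and below the pure compound's critical micelle concentration, and your controls could miss it because they contain no LPS.

1. Run a pilot with LPS present, taking one or two compounds from an eighth of the MIC to four times the MIC. The suggested window has only narrow support, from E. coli LPS, and the mechanism has not been tested directly. Your peak will probably depend on lipophilicity and the compound-to-LPS ratio.
2. Adjust the series accordingly. Move it down if the peak comes early, or extend it in twofold steps if the response remains small and rising.
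3. Run the main plate in replicate with the pilot's LPS, probe, buffer and incubation time.
4. Express each response as 100 × (F − F0)/(Fref − F0). F is the sample fluorescence, F0 is LPS plus probe, and Fref is LPS plus probe with excess colistin, such as 60 µg/mL. Colistin does not show the downturn, so it cannot vouch for your range.
5. Inspect every curve. Report any drop beyond replicate error as suspected quenching and exclude those points from binding fits. Do not interpret a peak as saturation.
6. Convert doses to molar units and rank the candidates at a shared concentration where all four curves are still climbing.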